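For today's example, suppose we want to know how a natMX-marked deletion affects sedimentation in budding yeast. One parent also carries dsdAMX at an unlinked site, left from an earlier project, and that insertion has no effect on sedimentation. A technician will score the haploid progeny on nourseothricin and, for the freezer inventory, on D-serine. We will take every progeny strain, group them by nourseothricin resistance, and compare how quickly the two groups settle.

Some of you will have paused at the D-serine plate. You are right to remember that dsdAMX calls in progeny can be wrong more often than antibiotic calls. When those calls decide which strains we keep, or which group a strain joins, mistakes can weaken a real effect, and we check a sample by PCR.

Now follow this particular call through our experiment. Does it decide which strains we measure? No, we measure them all. Does it enter the comparison? No, the groups come from nourseothricin resistance. Could the insertion itself change how the cells settle? We know that it has no effect on that trait.

So imagine that someone shuffled the entire D-serine column in the inventory. We would measure the same cultures, put them in the same groups, and calculate exactly the same difference. The genotype we care about is read with an antibiotic marker, for which plate scoring is reasonable. We therefore go ahead without extra genotyping, sort the strains by the nourseothricin plate, and compare their settling rates.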